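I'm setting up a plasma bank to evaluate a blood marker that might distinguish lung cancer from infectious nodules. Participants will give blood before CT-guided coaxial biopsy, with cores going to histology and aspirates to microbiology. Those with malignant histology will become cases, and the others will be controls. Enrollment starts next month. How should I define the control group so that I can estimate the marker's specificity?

First keep missed cancers out of your controls, where correct marker results would look like false positives. After coring, have operators aspirate through the introducer before withdrawing it, reserve unfixed microbiology portions, and send the remainder in formalin for a cell block every time. Though less sensitive than cores, blocks pick up different cancers and may roughly halve the misses. Classify malignancy in either specimen as a case. Evidence is limited, so tally block-only cancers yourself. Some will escape both, so confirm controls through surgery, further biopsy or about two years of follow-up.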